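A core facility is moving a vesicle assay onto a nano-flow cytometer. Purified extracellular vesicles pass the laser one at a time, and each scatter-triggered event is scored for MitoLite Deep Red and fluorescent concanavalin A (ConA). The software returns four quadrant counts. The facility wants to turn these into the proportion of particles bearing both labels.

Start from what makes an event positive: its fluorescence must clear a threshold. Let p be the fraction of scatter events that do so with MitoLite alone. With ConA present, the fraction becomes q = R × p, where R is retention.

Reading quadrants at face value assumes R = 1. Separate targets do not guarantee this, since co-incubation with ConA can drive MitoLite's R close to zero. Double positives cannot outnumber MitoLite positives, so their fraction is at most R × p, and it collapses too.

Two requirements follow. First, keep R high. Incubate with MitoLite alone, in darkness at room temperature, trying one hour initially. Add ConA without washing and allow another hour.

Second, q alone cannot distinguish low p from low R. Measure p in a single stain matched for volume, concentration and exposure time, and compute R = q/p. Do likewise for ConA. Loss beyond replicate variation calls for a longer head start or less ConA.

The evidence comes only from particle tracking, so include a simultaneously stained tube to check the effect on your cytometer.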